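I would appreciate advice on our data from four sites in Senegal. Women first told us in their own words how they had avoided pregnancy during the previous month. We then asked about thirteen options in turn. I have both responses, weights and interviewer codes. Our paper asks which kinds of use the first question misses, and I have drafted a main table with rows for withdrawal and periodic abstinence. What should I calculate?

Expand that table to all thirteen options before calculating anything. Its two rows assume that women volunteer modern methods, yet those may be your largest omission. Condoms, emergency contraception and lactational amenorrhea can all surface when named. So can implants and injectables, whose reported use may be twice as high at some sites and barely change at others.

Begin by auditing the skip patterns. Every woman should have heard a description of each method she left out, including apparent nonusers and women who had already given an answer. Confirm that both questions covered the same month and were saved separately.

Next, write down your classification, with withdrawal and periodic abstinence as the only traditional methods. Estimate four weighted percentages from the initial answers: exclusively modern (M), exclusively traditional (T), concurrent (C) and no use. Repeat with the prompted answers added.

Then present both comparisons, saying which one tests your hypothesis.

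| Counting rule | Modern gain | Traditional gain | Expectation in points |
|---|---|---|---|
| Most effective method | ΔM + ΔC | ΔT | Modern use gains more. |
| Any use | ΔM + ΔC | ΔT + ΔC | Either can lead. |

Label any ratios separately, because under any-use counting they tend to favor traditional methods, which begin from a smaller base.

Make sure the reduction in nonuse matches ΔM + ΔC + ΔT. Tabulate initial against final categories so that readers can distinguish overlooked users from overlooked second methods.

Finally, test these expectations site by site, as other researchers' results are mixed. Where implants or injectables rise sharply, see whether a few interviewers account for it, and seek insertion or injection dates. Pilot those date questions before any further round. Your paper should acknowledge that prompted reports are unvalidated, that different opening words could change the gains, and that four sites do not represent the country.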